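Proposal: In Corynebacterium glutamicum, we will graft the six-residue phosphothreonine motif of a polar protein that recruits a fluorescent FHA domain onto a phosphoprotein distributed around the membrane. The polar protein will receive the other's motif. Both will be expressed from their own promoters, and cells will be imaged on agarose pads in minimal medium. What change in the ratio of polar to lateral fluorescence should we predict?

Review: This aim treats a recognition element as portable between different molecules. Such grafts can disappoint because they leave behind any supporting contacts, along with whatever made the donor plentiful or easy to reach.

The polar protein here keeps its remaining surface and its promoter. Streptococcal motif swaps can weaken the old recruitment without creating any new recruitment, probably for these reasons. I suspect the same here, although it needs testing in this organism. Dimmer poles alone would lower your ratio and could be misread as capture by the membrane protein.

Don't promise relocation, since a local phosphopeptide need not dictate an FHA domain's partner in vivo. Measure the two regions separately and confirm phosphorylation of both chimeras. Any lateral gain should require the kinase and the recipient's threonine.

Then add an aim that seeks donor-specific contacts in whole-protein models and disrupts them from the substrate side, the sensor side and both, controlling for phosphorylation, expression and aggregates. Include domains with other peptide preferences, because uniformly polar recruitment would point towards phosphosite availability.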